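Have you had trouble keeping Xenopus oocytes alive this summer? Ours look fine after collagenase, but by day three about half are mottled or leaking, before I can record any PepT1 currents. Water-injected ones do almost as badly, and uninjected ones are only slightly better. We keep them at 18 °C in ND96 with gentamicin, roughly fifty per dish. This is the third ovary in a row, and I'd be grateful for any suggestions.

I don't keep oocytes myself, but summer slumps are widely reported. With uninjected cells dying too, I'd suspect ovary quality, then overdigestion, then crowding and contamination.

- Check that the frog tanks stay near 18 °C, and try another supplier.
- Cut collagenase time by a third, digest in calcium-free OR2, and rinse thoroughly. Check whether the lot changed, and rest cells overnight before selecting for injection.
- Keep 15 to 20 per dish in filtered ND96 with 2.5 mM pyruvate and fresh 50 µg/mL gentamicin. Change it and remove casualties daily. Adding 50 µg/mL tetracycline can control resistant bacteria.

Split the next ovary between usual and shorter digestion, each with and without tetracycline. If all four groups die, buy prepared oocytes. Meanwhile, try recording on day two, when PepT1 currents may already be measurable.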